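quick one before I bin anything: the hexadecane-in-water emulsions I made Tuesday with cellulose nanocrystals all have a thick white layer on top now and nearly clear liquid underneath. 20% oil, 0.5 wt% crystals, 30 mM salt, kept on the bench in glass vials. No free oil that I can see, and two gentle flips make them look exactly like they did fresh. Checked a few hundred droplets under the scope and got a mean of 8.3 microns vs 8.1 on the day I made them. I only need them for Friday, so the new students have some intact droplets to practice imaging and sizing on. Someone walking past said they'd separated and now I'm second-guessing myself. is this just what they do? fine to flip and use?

Yes, that's just what they do, and they're fine to flip and use. They've creamed: hexadecane is lighter than water, so 8 micron droplets float up into a packed white layer while staying intact. A broken emulsion would show free oil or much larger droplets, and 8.3 versus 8.1 microns is within ordinary sampling scatter.

Keep them capped and comfortably above 18 °C until Friday. Hexadecane freezes at about that temperature, so a fridge or a chilly lab overnight can damage the droplets.

For the practice session:

- Flip gently just before taking each sample, since they start creaming again quickly.
- Dilute roughly 1 in 10 to 1 in 20 with your 30 mM salt solution so the droplets are easier to tell apart. A few clusters are normal.
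- Raise the coverslip on a tape spacer to avoid squashing them, and have the students focus just beneath it, where the droplets collect.

Your 8.3 micron mean gives them a handy number to check their sizing against.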